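Can a cleaner assay medium give a poorer measurement? When fibroblasts are fed labelled galactose to trace lipid synthesis, removing competing glucose ought to help. Reportedly it reduces labelling, probably because the cells need glucose to build the lipids. An ingredient that seems dispensable to the assay may be sustaining the process under study.

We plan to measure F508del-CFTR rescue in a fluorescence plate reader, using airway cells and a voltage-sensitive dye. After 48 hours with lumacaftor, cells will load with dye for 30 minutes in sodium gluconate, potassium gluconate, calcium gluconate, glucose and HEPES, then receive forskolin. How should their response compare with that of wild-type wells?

This buffer, too, is designed around the readout, and may leave the cells short of something they use. In place of glucose, the missing item is phosphate, and in place of lipid synthesis, the vulnerable process is probably channel opening. We should suspect that rescue will read low.

In Ussing chambers, phosphate-free baths reduce lumacaftor-rescued current by more than half without detectably changing wild-type. Whether fluorescence follows needs checking. Test corrected, vehicle and wild-type wells with and without 3.6 mM phosphate, matching potassium and pH and retaining the sodium that the effect requires. If the inhibitor-sensitive response rises in corrected wells relative to wild-type, adopt the phosphate buffer.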